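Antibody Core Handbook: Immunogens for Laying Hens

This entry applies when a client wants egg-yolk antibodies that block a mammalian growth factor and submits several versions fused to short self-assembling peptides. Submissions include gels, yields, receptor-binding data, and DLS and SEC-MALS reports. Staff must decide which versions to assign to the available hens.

1. Keep apparent monomers eligible. This matters most, because a fusion can show no assembly by either method and still improve the response substantially. Require particles only if the product or its epitopes depend on them.

2. Reject impure, precipitating, scarce or nonbinding material, because it cannot be tested fairly.

3. Compare dissociation from immobilized receptor by SPR, using equimolar fused and unfused protein. Follow it for fifteen minutes and repeat about six times, because avidity may slow release only slightly. An unchanged rate excludes nothing.

4. Consider mouse lymph node imaging, if supplied, only when it extends to at least 72 hours. Longer retention is encouraging, but early images can invert the order.

5. Assign varied peptide types, including apparent monomers, because neither hint is a proven predictor. In a tie, prefer small or shielded scaffolds to limit unwanted antibodies.

6. Include unfused protein with matching boundaries, dose and adjuvant, then measure blocking activity and titers against antigen and scaffold. The evidence is sparse and comes from mice, so the hens' responses must decide.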